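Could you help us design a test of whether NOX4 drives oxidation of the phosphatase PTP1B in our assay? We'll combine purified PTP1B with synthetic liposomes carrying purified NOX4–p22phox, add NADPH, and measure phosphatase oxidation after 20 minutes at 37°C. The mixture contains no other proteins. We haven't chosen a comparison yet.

Taking one oxidase away and reading a downstream effect can mislead when another keeps supplying peroxide. In NOX4-knockout stellate cells, NOX1 can maintain high basal H₂O₂, with its expression unchanged and p22phox increased. That finding varies among labs and needs checking in cell experiments.

Such cover requires a second oxidase, and your defined mixture has none. A simple omission control will do.

Prepare matched liposomes with and without the NOX4 complex, keeping lipid, PTP1B and NADPH equal. Incubate them side by side in replicate, and attribute the additional oxidation to the NOX4 complex.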